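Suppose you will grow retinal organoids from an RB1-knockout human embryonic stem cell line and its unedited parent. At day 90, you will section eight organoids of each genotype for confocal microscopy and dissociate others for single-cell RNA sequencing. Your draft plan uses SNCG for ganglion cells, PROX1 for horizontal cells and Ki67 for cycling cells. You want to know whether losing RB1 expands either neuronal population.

**Question 1. What should you expect from the draft plan, and why can't it answer your question?**

The knockout will have more SNCG+Ki67+ and PROX1+Ki67+ cells, yet smaller ganglion and horizontal fractions by sequencing. Its proliferating cone precursors express SNCG and PROX1, so the plan scores tumor-like cells as neurons. How much of the excess they supply is unknown, and progenitors or immature neurons may contribute. The smaller sequenced fractions probably reflect blocked differentiation.

**Question 2. Would another neuronal marker, cell position or a neighboring section resolve the identities?**

None is dependable. The cone precursors can also transcribe GAP43 or ELAVL3. SNCG+ cells are mostly basal in controls and concentrate apically in these mutants, but they occur throughout the mutant tissue, so position is only a warning. A neighboring section cannot tell you what the particular cell you counted expresses. You need a cone marker read in that very cell.

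**Question 3. How should you carry out the analysis?**

First, remove doublets from the sequencing data, annotate clusters using many genes, and look for SNCG and PROX1 in the proliferating cone cluster.

Next, choose the cone marker. RXRγ reveals the co-expressing cells but has not been validated for correcting counts, so confirm that it labels your tumor-like cells and spares ganglion and horizontal cells in the parental organoids. Otherwise, try CRX or OTX2.

Then make the change that matters most: stain every counting section for nuclei, Ki67, SNCG or PROX1, and the cone marker together. In z-stacks, count lineage-positive, cone-negative cells as candidate neurons and tally cone-positive cells separately. Use a further panel to flag cycling VSX2+ candidates as likely progenitors.

Finally, divide the number of cells positive for both lineage and cone markers by the number of all lineage-positive cells. Report that fraction, the Ki67+ share of each class and, because tumor growth dilutes percentages, the numbers per organoid.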